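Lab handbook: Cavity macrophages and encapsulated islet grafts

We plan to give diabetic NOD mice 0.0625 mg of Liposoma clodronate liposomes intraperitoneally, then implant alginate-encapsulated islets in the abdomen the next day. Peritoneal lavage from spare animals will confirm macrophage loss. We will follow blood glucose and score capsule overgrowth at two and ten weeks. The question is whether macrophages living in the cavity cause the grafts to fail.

1. **Plan for depletion beyond the cavity.** In C57BL/6 mice, this dose clears F4/80-high cavity macrophages without overt neutrophilia, but it also removes most liver Kupffer cells within 24 hours. NOD mice may respond similarly, and lavage cannot tell you whether they do.

2. **Run a pilot before committing islets.** Give three or four diabetic NOD mice 0.0625 mg in 250 µl PBS, and give as many PBS alone. Matching the intended recipients makes the result applicable to your grafts.

3. **Collect lavage, liver and omentum at 24 hours.** Count total and TIM4-positive macrophages in each and compare the groups. This is the essential step, because it shows which populations will be missing when the capsules go in.

4. **Stain for TIM4 again at two weeks.** A depleted liver refills with TIM4-negative Kupffer cells, so keep those cells in the gate and do not read normal totals as the return of the original population. Include the omentum, where the TIM4-positive fraction is reduced at about this time in C57BL/6 mice.

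5. **Use fate mapping if omental cell origin matters at ten weeks.** Implantation can inflame the cavity, and monocyte-derived omental macrophages acquire TIM4 within about eight weeks of inflammation.

6. **Test the cavity's contribution independently.** Start with a group given 100,000–200,000 purified cavity macrophages from congenic NOD donors, intraperitoneally, eight days after depletion. Such transfers engraft in C57BL/6 mice. Delay implantation equally in this group and its controls. Look for donor cells in the omentum too, since they reach it within eight days in depleted hosts. Restored overgrowth would support a role for the transferred cells, though it may not reveal where they acted.

7. **Match the claim to the tissues affected.** Liver and omental macrophages could influence glucose control or capsule overgrowth. If either population changes, report improved graft function as an effect of depletion in several tissues until independent evidence ties it to the cavity.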